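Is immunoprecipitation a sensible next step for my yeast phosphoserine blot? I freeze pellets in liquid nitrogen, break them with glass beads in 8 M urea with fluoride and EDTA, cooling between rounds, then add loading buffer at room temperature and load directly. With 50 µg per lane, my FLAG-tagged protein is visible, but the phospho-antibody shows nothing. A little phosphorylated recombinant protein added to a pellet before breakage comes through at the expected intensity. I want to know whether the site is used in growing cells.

Go ahead with the immunoprecipitation. A blank phospho-blot calls for a different extraction first when the cells were heated in SDS, which can occasionally eliminate that signal while leaving total protein visible. Your samples are never heated, and your standard survives the whole preparation. Scarcity of the phosphorylated form is therefore a reasonable explanation, and enrichment addresses it.

1. Grow enough cells for a few milligrams of protein. Include an untagged strain and, if it is viable, a tagged strain with the serine changed to alanine.
2. Freeze and extract them as you do now, then clear the lysates by centrifugation.
3. Dilute the urea to below 1 M with cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors. Concentrated urea would disable the capture antibody. Save some of this input.
4. Rotate with anti-FLAG resin for about two hours at 4°C. Keep the unbound fraction, and wash the resin three times in the dilution buffer.
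5. Elute with FLAG peptide and add loading buffer as usual.
6. Run input, unbound material, and eluate beside your standard. Probe for both phosphorylated and total protein, checking that the eluate lane holds much more target than the input lane.
7. Verify any phospho-band. It should be missing from both control strains and from excess unphosphorylated recombinant protein. It should also disappear after phosphatase treatment, provided you wash out the inhibitors first.

A band that passes these checks shows that the site is used, although its intensity does not tell you what fraction of molecules carry phosphate. If a well-enriched sample remains blank, report that phosphorylation was undetectable under these conditions, and consider other growth phases or treatments likely to activate the kinase.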